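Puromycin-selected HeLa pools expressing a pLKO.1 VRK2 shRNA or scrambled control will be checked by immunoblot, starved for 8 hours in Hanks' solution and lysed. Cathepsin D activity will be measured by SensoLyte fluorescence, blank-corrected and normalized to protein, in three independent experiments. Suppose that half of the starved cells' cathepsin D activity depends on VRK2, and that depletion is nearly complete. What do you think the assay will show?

Your hairpin could silence other genes, and the scrambled control would not account for that. To change the answer, though, an unintended target would have to shift cathepsin D activity substantially on top of the VRK2 effect. Nothing here suggests that, although a second hairpin or rescue would strengthen the attribution.

I also considered what the handling does. Puromycin can stress protein turnover, and Hanks' solution changes lysosomal activity and cellular protein content, but both pools are resistant and undergo the same starvation. Protein normalization would have to differ nearly twofold between them to hide the effect, which is unlikely.

Lysis and the acidic assay buffer erase the original lysosomal pH, so a defect consisting purely of poor acidification could be underestimated. That requires the amount of active enzyme to remain normal, however, and sustained lysosomal defects tend to impair cathepsin D maturation as well. You have given no reason to expect that special case. Just keep pepstatin out of the lysis buffer.

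I expect the VRK2-depleted lysates to show roughly half the blank-corrected cathepsin D activity per unit protein of the scrambled control, perhaps slightly more because of residual VRK2, when read in the linear range.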